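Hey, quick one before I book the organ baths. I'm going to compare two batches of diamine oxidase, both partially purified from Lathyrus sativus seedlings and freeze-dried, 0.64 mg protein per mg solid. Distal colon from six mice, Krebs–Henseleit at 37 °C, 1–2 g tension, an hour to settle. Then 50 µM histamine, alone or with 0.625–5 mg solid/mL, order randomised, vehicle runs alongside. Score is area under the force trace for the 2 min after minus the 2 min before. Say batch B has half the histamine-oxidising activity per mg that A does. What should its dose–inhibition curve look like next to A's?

Your transducer reports net muscle force, so anything that blocks histamine receptors or relaxes the colon will look like histamine breakdown. A partially purified seedling extract could carry such a substance, and if it dominated, even enzymatically dead powder would inhibit, and the batches could overlap despite their different activities. But protein purification generally strips out most small plant compounds, and nothing here points to a potent antagonist surviving it. Meanwhile, you are adding 0.4–3.2 mg protein per mL against only 50 nmol histamine per mL. An illustrative activity of just 0.02 µmol per minute per mg solid would remove much of that within two minutes in the middle of your range. Breakdown is therefore the likelier driver, and aminoguanidine-inhibited enzyme would confirm it if you need to.

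The other consideration is where your doses fall on the curve. If both batches clear histamine before much reaches the tissue, both will sit on the plateau and hide the difference. That is plausible at the upper doses, and would just mean extending the dilutions if it also happens at 0.625 mg/mL. Keep any premixing time identical, since doubling it would roughly make up for half the activity.

I would expect B's curve to have the same shape as A's, shifted about twofold to the right on a log axis of mg solid/mL. B at 1.25, 2.5 and 5 mg/mL should match A at 0.625, 1.25 and 2.5 mg/mL, and its half-maximal dose should be about double. Both should approach the same maximum inhibition, although B may not reach it within your range. Replotted against histamine-oxidising units per mL, the curves should overlap.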